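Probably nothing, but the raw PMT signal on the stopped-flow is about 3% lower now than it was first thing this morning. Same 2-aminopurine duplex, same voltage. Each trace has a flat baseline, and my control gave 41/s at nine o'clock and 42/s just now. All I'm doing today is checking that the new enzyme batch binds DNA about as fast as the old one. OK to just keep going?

Yes, keep going. Your control is the check that matters, and 41/s against 42/s is within normal stopped-flow repeatability. A 3% fall in signal over several hours is ordinary lamp or detector drift, and it scales the trace without changing the fitted rate.

Compare the two batches back to back at the same concentrations and temperature, averaging five or so shots each, and run the control once more at the end. Rates within about 10 to 20% are good agreement for this purpose, since the enzyme concentrations are rarely known better than that.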